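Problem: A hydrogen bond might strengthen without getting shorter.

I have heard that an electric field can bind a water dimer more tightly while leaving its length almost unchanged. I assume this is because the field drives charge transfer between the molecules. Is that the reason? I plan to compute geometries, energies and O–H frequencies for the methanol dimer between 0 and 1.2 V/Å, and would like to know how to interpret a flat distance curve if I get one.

What happens: In water and linear hydrogen fluoride dimers, a static, uniform field pointing along the donor bond toward the acceptor increases binding above about 0.5 V/Å. The length stays almost constant to about 2 V/Å.

Why: The strengthening comes mainly from electrostatics, which provides roughly half or more of the attraction, together with an increasing share of induction. Electron density in the contact also rises. Charge transfer may connect the donor's red shift with binding, but the field acts on the donor bond directly as well.

What to do: The threshold and plateau are not established for methanol, so measure its strength by energy and test distance against that.

1. Optimize the dimer at each field, including zero, with the field along the donor O–H toward the acceptor. CCSD/aug-cc-pVTZ geometries and harmonic frequencies, with CCSD(T) energies extrapolated to the complete basis set limit, are one option.

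2. Optimize free methanol at each of those fields with its dipole aligned. This matters most, because a field-free reference would credit the hydrogen bond with stabilization that each molecule gets anyway.

3. Calculate D(F) = 2E_methanol(F) − E_dimer(F), and report it as the strength.

4. At zero and 1.2 V/Å, repeat the subtraction with same-field monomers frozen in their dimer geometries and orientations. This interaction energy omits the cost of deforming and turning them. If it trends with D, D suffices. Otherwise, give D for overall stability and the interaction energy for the contact.

5. Find the donor O–H red shift from zero field and subtract free methanol's shift. Count the remainder as support if it follows the energies.

6. Plot distance against D. If the contact shortens steadily as binding grows, use length as a proxy within that range. If it stays flat while both energies show tighter binding, conclude that methanol's bond also strengthens without contracting.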